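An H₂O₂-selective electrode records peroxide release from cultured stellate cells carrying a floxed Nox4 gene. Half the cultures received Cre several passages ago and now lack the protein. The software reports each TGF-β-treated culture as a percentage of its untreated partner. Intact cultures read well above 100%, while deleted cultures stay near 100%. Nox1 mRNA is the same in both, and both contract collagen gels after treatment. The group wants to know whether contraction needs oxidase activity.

Write the measured output as R = N4 + N1 + B, where the terms represent NOX4, NOX1 and other sources. After deletion, the software reports:

100 × (N1 + B)treated / (N1 + B)untreated.

If neither term responds to TGF-β, this equals 100 however large N1 becomes. The percentage therefore cannot demonstrate depletion.

Next, N1 depends on both enzyme abundance and activity per molecule, which partners control. Flat Nox1 expression can thus accompany higher basal output. The shared subunit p22phox can rise after NOX4 loss, although its causal role remains a hypothesis.

The procedure follows from these two points:

1. Recover the scale. Calibrate the electrode and compare H₂O₂ / (mg protein × hours) across all four conditions. High, flat output suggests another source.
2. Measure p22phox, NOXO1, NOXA1 and RAC1 alongside the remaining isoforms.
3. Remove N1 transiently with siRNA in deleted cells. Both peroxide and contraction should fall if NOX1 sustains the response.

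Consider independence only if contraction survives demonstrably suppressed output. Compensation is not found consistently across laboratories, so test it in these cultures.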